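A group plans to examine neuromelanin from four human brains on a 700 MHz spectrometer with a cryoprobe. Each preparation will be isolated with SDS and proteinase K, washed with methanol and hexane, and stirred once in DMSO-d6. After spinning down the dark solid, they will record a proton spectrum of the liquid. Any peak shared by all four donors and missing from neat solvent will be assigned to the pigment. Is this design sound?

The design needs successive extracts of each pellet, as follows from what sets a peak's area.

Let a component have amount n in the solid, and let a fraction f dissolve in solvent volume V. For a peak representing h protons, the area is proportional to hfn/V. When f is tiny for the pigment, a scarce compound with f near one can dominate the spectrum. A cryoprobe improves detection of both, four identical isolations can retain the same compound, and neat solvent contains neither.

Now replace the liquid. If f stays constant, as a simple model, the area in extract k is proportional to hfn(1 − f)^(k − 1)/V. The ratio between components A and B therefore changes by (1 − fA)/(1 − fB) each round. Peaks from one molecule keep their ratio, while a more readily extracted compound falls away.

In such neuromelanin, some first-extract peaks can vanish despite the earlier washes, while dolichol at 5.1 ppm persists. The evidence for washout is thin, so check each preparation:

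1. Stir about 1.0 mg very slowly in 0.7 mL of 99.8% DMSO-d6 for 48 hours, centrifuge, and keep the supernatant.
2. Repeat twice on the same pellet with fresh solvent.
3. Record all three identically, with water suppression and an internal standard.
4. Discount peaks found in a tissue-free blank taken through the same tubes and reagents.
5. Compare areas relative to 5.1 ppm. If some fall, continue until the ratios settle. If everything fades together, the soluble pool is running out, so rely on diffusion spectroscopy (DOSY) of the first extract.

Nothing in the model says where a compound came from. One that leaves is separable but need not be foreign, and one that stays need not be covalently bound. The group should allow the extra days and, wherever ratios change, assign from the later extracts.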